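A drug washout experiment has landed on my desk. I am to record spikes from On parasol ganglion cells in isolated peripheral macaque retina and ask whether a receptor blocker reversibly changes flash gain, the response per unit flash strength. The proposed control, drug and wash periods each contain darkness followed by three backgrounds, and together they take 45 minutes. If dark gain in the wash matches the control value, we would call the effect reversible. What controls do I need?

Only my first dark block would come from tissue that had never seen a background. That matters because On parasol cells in isolated peripheral macaque retina show a small dip in gain in darkness, relative to their peak, and the dip becomes shallower after light. I could mistake that for a drug effect, a failed washout or drift.

The recovery time isn't established, so I can't assume the wash is long enough to reset things. I'll rehearse without drug in fresh tissue.

1. I'll select dark-adapted cells averaging 4–5 spikes for flashes of 0.001–0.002 photoisomerizations per rod (R*/rod).
2. I'll present 10 ms flashes once per second, subtract the preflash baseline, and divide by flash strength. In darkness I'll use three fixed strengths, because those responses don't scale linearly.
3. I'll measure dark gain, wait 45 minutes in darkness, and measure it again.
4. I'll measure a reference at 0.05 R*/rod/s, where gain is reproducible. It settles in seconds, even though baseline firing goes on changing for minutes.
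5. I'll run all three periods with mock solution changes, revisiting the reference in each. On backgrounds, I'll adjust flashes to give similar responses well below saturation.
6. I'll finish with the reference and darkness, and weigh every difference against trial-to-trial variability.

A moving reference, or a dark change before any background, suggests drift or incomplete recovery. In that case I'll wait, retest, and exclude the recording if the shift stays. If both measures hold, the proposed design can stand.

If only the dark value shifts, and only after light, I'll first try putting all dark measurements ahead of any background. Here that means completing control, drug and wash in darkness and normalizing to the dark control. I'll then test the drug on backgrounds separately, comparing control and wash at 0.05 R*/rod/s.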